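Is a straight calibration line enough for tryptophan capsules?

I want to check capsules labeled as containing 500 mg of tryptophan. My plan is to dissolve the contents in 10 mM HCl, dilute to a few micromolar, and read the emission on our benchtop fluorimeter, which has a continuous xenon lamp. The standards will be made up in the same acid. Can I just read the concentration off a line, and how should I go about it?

Yes, an ordinary calibration will do the job.

Tryptophan in plain acid does cause trouble in one kind of measurement. When it is excited at 290 nm with tens of kW/cm² and the pulse width is varied, its pulse-averaged fluorescence rises between 0.5 and 10 µs, which could conceal triplet relaxation. That experiment calls for 40 mM HEPES. You are taking steady readings under a lamp, so you have no pulse-width curve to distort. Acid does make tryptophan dimmer, but it dims your standards equally.

1. Prepare one batch of 10 mM HCl for all blanks, standards and samples, so that their pH matches.

2. Dissolve 20.4 mg of pure tryptophan in the acid and make up to 100 mL for a 1.00 mM stock. Dilute this to 1, 2, 4, 6 and 8 µM.

3. Dissolve the contents of one capsule in the acid and make up to 1 L. Filter off insoluble filler and dilute 500-fold with more acid. A correctly labeled capsule gives about 4.9 µM.

4. Check that absorbance at 280 nm is below about 0.05 in a 1 cm quartz cell, which keeps inner-filter losses small.

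5. Let the lamp warm up. Excite at 280 nm and read near 355 nm, holding slits, gain and temperature constant. Close the shutter between readings.

6. Subtract the acid blank, fit signal against concentration, and check the residuals for curvature.

7. Calculate sample concentration as (blank-corrected signal − intercept)/slope. With these volumes, multiply the value in µM by 102.1 to get milligrams per capsule.

8. Spike one diluted sample with an extra 2 µM of tryptophan to check that other ingredients don't alter the response, and repeat the assay on several capsules.

Keep the plain HCl and report the content from your calibration line.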